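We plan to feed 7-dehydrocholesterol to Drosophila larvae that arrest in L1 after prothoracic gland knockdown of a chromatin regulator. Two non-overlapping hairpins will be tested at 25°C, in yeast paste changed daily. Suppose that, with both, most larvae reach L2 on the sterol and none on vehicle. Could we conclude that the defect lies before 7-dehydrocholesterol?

Off-target silencing is unlikely if two independent hairpins agree.

Look instead at how little your endpoint demands. A modest benefit can satisfy an easy test while the full function stays lost. A low additive dose can halt aggregate growth in thawed protein, for example, although keeping it soluble takes far more.

Your easy test is one molt. Extra sterol can deliver that in most larvae whose whole ecdysone pathway is weakened, probably through residual activity, so you could overlook impaired later steps.

L2 rescue therefore wouldn't locate the defect. Add cholesterol, late intermediates and ecdysone, score the furthest stage, and compare day 5 L3 fractions with ecdysone's. Your conclusion needs 7-dehydrocholesterol to match ecdysone. If it does, poor rescue by cholesterol puts the step between the two sterols, while normal development on cholesterol suggests supply. A gradual increase along the series would instead suggest pathway-wide reduction.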